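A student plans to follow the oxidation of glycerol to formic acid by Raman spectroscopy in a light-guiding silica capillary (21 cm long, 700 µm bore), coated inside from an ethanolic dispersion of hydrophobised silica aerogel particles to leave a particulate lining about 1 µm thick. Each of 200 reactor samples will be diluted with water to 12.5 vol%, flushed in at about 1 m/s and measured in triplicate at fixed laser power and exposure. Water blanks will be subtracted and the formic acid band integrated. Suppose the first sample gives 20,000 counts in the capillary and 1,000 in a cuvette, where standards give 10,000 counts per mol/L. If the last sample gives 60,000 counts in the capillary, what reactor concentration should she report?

My starting arithmetic gives a gain of 20, so 60,000 counts corresponds to 3,000 in the cuvette, or 0.30 mol/L, which is 2.4 mol/L before the eightfold dilution. But that applies the first sample's gain to the two-hundredth, so I need to ask whether the capillary stays the same.

The gain depends on a micrometre of particles with no stated binder. I estimate a wall shear of roughly 10 Pa, which is modest, but it recurs over at least 200 flushes, and any passing air bubble pulls much harder on loose particles. Light reflects many times along 21 cm, so small bare or wetted patches produce compounding losses. I think appreciable decline is likely, and a fall from 20 to 15 would already make the true answer 3.2 mol/L. Triplicates would share that error, and subtracting a blank cannot correct a multiplicative loss.

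I also wonder whether the last sample absorbs differently, since slight colour matters far more over this path than in a cuvette. I cannot size that from these facts. Fortunately, water dominates every diluted sample and its Raman light experiences nearly the same guiding losses, so it offers an internal standard.

I would not report 2.4 mol/L, which is probably an underestimate, and these counts alone cannot supply the correction. She should divide the formic acid band by a water band before blank subtraction, calibrate that ratio with standards, and multiply the resulting concentration by eight. Rerunning a standard periodically would reveal wear, while measuring the last sample in the cuvette would settle its concentration directly.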